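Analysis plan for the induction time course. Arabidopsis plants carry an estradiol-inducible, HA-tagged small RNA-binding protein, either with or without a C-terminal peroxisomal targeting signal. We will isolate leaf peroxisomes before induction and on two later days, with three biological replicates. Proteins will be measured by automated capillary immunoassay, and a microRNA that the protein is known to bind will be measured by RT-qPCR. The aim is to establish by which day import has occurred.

We will score import when the microRNA reproducibly appears in peroxisomes from the targeted line alone, provided both lines contain it in total extract and yield comparable hydroxypyruvate reductase. The HA peak will not decide the call, because a tagged fusion can deliver RNA efficiently yet barely register in peroxisomes while remaining plentiful in total extract. An antibody against the protein itself may do no better. Since evidence for this behavior is limited, we will titrate peroxisomal input ourselves, applying more for the fusion than for the marker and reporting both amounts.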